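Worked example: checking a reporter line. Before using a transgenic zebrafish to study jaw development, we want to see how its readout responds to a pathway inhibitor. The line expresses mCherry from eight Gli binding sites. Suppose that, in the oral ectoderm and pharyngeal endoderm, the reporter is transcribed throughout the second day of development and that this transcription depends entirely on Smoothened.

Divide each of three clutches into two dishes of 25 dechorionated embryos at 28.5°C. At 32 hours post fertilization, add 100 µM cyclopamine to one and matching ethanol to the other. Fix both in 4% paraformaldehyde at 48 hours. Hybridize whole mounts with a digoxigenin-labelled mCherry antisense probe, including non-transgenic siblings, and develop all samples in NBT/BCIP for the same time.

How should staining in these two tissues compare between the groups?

Let's imagine that both groups stain alike and we wrongly call the reporter unresponsive, even though the non-transgenic siblings are blank and the ethanol controls look healthy. What could those controls miss? Neither tells us when a transcript was made, so mCherry RNA from before 32 hours could pass for continuing Gli activity.

How long would it have to last? We have sixteen hours, less perhaps an hour or two for cyclopamine to enter and Gli activity to fall. Keeping half the starting RNA would need a half-life of about fourteen hours. With a more plausible rough estimate of two to four hours, we keep from under one percent to about a tenth, while the controls keep transcribing. The mCherry protein is stable enough to mislead us, but our probe detects RNA.

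We might also wonder whether the drug reaches the pharyngeal endoderm. However, cyclopamine is lipophilic, the embryos are small and dechorionated, and 100 µM is an ample dose for blocking Smoothened in zebrafish.

So we expect clear purple staining in the oral ectoderm and pharyngeal endoderm of ethanol-treated transgenics, and much weaker or absent staining in both tissues after cyclopamine. Non-transgenic siblings should show only background.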